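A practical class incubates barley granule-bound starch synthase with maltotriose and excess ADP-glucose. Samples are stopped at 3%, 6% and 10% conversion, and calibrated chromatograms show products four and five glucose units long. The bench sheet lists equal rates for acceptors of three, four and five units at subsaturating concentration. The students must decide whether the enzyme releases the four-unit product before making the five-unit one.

Use the ordinary Poisson comparison, and state the conclusion for these short chains.

**Question 1. Why is a single rate adequate?**

A single rate fails when products react differently from the starting acceptor. With the barley enzyme, that concern arises around eight units, where activity rises roughly threefold and product profiles suggest, without proving, that chains begin to be retained. A seven-unit acceptor would therefore call for additional acceptors and a model with a rate for each length. The class's chains stop at five units, and their rates are known to be equal. There is no rate difference to correct.

**Question 2. How is the comparison made?**

First, convert the peak areas to molar amounts. Second, calculate conversion x as total product divided by total product plus remaining maltotriose. Third, divide the five-unit product by total product to obtain the observed fraction extended more than once. Fourth, compare this with x/2, the approximate Poisson expectation at low conversion. The expected values are about 1.5%, 3% and 5%. Finally, plot the observed fraction against x and extrapolate to zero, using replicate samples to estimate the uncertainty. All three time points are usable because donor is still plentiful.

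**Question 3. How should the outcome be read?**

Agreement with x/2 and an intercept indistinguishable from zero support release of the four-unit product. A released chain must compete with all the unused maltotriose, so its chance of a second addition vanishes as conversion approaches zero. A retained chain faces no such competition and would give a positive intercept. If the data follow the prediction, the students should report that elongation is distributive at this step. That answers the question they were set, and it makes no claim about longer chains or reactions containing amylopectin.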